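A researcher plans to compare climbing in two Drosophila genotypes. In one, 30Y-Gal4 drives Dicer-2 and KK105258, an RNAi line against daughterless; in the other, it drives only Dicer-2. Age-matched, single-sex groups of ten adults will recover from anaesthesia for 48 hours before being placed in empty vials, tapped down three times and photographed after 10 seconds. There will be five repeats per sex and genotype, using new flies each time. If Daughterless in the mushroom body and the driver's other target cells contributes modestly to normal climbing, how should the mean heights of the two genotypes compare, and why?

Tapping flies to the bottom of a vial triggers negative geotaxis, and the height reached in 10 seconds reflects how promptly and effectively they climb. In the experimental flies, 30Y-Gal4 expresses a hairpin against daughterless in the mushroom body and its other target cells, while Dicer-2 strengthens the knockdown. Control flies have the same driver and extra Dicer-2 but retain normal Daughterless.

The knockdown flies should therefore reach a modestly lower mean height. Depleting this transcription factor would impair the development or function of neurons that support climbing, but because its contribution is modest and RNAi is partial, the flies should still climb, with considerable overlap between genotypes.

Anaesthesia can itself depress climbing, but it would need to linger differently in the two genotypes to distort the comparison. Both receive 48 hours of recovery, which is ample after routine sorting. Age is matched, and fresh flies prevent fatigue from accumulating across repeats.

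Comparing within each sex, with each vial as one replicate, the expected pattern is a small downward shift, which five repeats may or may not resolve statistically.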